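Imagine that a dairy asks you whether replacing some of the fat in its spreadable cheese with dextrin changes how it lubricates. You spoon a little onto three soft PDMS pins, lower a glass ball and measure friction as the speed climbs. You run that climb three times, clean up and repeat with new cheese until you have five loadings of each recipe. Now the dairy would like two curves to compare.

Many of you would call the first climb a warm-up and delete it. But think about what the ball does to the cheese. It appears to squeeze droplets together until fat coats the surfaces, and that coating is still there on the next climb. A full-fat spread may lose considerable friction while a dextrin-rich one barely changes. You could end up calling two different products alike.

So start recording on untouched cheese, after a fixed rest. At each speed, average your five first climbs and give their standard deviation. Those are the Stribeck curves you send the dairy.

Next, average the second climbs on their own, and likewise the third. They tell you how the product survives shear. For every loading, subtract the third peak height from the first and divide by the first. A small value, an unchanged peak width and no dip in the first trace suggest stability.

Remember that the coating is an inference, which you can examine by microscopy. Whether first climbs predict mouthfeel better is unproven, and checking that takes a tasting panel.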